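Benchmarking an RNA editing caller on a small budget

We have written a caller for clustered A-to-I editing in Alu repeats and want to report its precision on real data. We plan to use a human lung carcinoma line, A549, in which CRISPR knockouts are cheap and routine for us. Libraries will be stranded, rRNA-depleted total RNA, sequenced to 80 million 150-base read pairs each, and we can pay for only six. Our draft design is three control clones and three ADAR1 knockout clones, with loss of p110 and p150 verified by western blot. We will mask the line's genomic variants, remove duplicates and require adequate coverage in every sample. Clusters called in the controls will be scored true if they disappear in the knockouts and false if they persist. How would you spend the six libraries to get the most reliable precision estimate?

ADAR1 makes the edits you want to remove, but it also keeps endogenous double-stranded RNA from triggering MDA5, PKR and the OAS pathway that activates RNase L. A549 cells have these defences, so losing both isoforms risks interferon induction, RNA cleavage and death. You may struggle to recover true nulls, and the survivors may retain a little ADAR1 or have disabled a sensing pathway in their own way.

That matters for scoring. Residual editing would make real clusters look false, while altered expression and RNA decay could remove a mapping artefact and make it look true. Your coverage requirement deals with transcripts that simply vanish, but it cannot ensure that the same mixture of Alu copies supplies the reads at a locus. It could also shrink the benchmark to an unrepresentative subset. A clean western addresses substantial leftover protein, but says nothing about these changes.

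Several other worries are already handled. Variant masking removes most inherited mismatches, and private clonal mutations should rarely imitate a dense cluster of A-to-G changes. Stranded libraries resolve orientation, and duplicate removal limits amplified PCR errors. But would even a perfect ADAR1 null be free of editing? It still has ADAR2, a nuclear enzyme that also acts on RNA duplexes, and your total RNA libraries will be rich in intronic Alu pairs that it could reach. Every cluster it sustains would be scored false, so you risk substantially understating precision, and more replicates would only repeat the error. Reports differ on how much Alu editing ADAR2 supports, so its share needs checking in your line.

Since knockouts are cheap, I would sequence three control clones and three ADAR1/ADAR2 double knockout clones, and score a cluster false only if its mismatches persist without both enzymes. To limit the stress effects, choose verified nulls with intact RNA and the least interferon induction. You can check ADAR2's contribution without spending a library by Sanger sequencing a few intronic clusters from the cDNA of a clone lacking only ADAR1. If double knockouts cannot be recovered, calls that survive ADAR1 loss must stay unresolved.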